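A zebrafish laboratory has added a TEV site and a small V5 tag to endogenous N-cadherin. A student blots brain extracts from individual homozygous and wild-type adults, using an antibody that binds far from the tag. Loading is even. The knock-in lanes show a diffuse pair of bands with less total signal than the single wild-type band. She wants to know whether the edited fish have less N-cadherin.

**Does this blot establish a shortage?**

No, it establishes only reduced signal. Small tags can smear bands and make normal levels appear significantly lower. Neither even loading nor a distant epitope guarantees equal detection.

**Which experiment should come next?**

She should compare the proteins after removing the tag. She prepares extracts without SDS, heating or cysteine-alkylating inhibitors, then divides each, from both genotypes, between TEV and mock incubations. Digestion is complete when N-cadherin has lost its V5 signal and runs as one band near wild type. She then denatures the samples, blots all four conditions together with her N-cadherin antibody and normalizes each entire band region to loading.

**How should she interpret it?**

For each treatment, she calculates R = mean knock-in signal / mean wild-type signal, with a confidence interval across fish. The cleaved R estimates abundance, provided TEV leaves wild-type signal unchanged. A rise to about one indicates a detection artifact, whereas a value that stays low suggests a true decrease. Evidence for this artifact comes from one protein, and some tags really do lower expression, so she should confirm by immunostaining.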